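Dear student,

Seeing calcium spread faster one way along a patched hair cell, you might infer a built-in preference. But the pipette can create that asymmetry, probably by continually delivering the calcium-binding cage used in the measurement.

Likewise, a bright spot in Toxoplasma expressing a tight-binding lipid probe resembles the Golgi. With a strongly expressed probe for the lipid PtdIns4P, it can instead be a vesicle pile-up induced by the probe, probably through lipid sequestration. Both tools help produce what they report. Now to your project.

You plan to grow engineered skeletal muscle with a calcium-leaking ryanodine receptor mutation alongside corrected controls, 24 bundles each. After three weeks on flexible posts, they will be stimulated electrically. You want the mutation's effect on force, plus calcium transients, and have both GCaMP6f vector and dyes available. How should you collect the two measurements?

An expressed indicator would intercept the working signal throughout development, which can reshape the function being tested. Your cells would replenish GCaMP6f much as the pipette replenishes cage. In phospholamban-mutant heart tissue, this sensor strengthens mutants, probably by buffering calcium, and slightly weakens controls. For skeletal muscle that is only a suspicion, but you could underestimate the weakness.

Since a sensor can partly treat a disease, take your force deficit from untransduced bundles. Keep eight per line that way, and give eight empty vector and eight sensor at matched doses, across several batches. Masking should appear as a higher mutant-to-control force ratio with sensor than with empty vector. Cross-check transients in sensor-free cells using brief Fura-2 loading, which still buffers calcium but avoids weeks of exposure.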